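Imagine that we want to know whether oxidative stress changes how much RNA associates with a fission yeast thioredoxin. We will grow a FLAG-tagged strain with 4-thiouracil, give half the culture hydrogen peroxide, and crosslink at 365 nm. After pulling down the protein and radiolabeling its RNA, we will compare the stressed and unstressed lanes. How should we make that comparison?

A quick verdict of "no binding either way" from the main band could miss label on a rare, slower form. How widespread that is remains unknown, as it rests on unquantified Cyp4 gels. So blot your radioactive membrane for FLAG, and judge each species in both conditions against untagged and unirradiated lanes. Remember that a blank band may hold poorly labeled RNA. Rule out cleavage in the extract, particularly for faster species, by comparing cells broken in denaturant with lysate sampled over time. If a surviving form's label and no-UV input level rise together under peroxide, report a candidate binding subpopulation that correlates with stress.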